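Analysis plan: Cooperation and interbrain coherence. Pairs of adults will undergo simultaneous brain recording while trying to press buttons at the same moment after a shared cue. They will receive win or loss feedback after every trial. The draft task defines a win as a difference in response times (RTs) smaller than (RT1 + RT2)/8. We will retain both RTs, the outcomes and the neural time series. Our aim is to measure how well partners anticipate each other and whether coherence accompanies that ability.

Rationale. We will revise the draft rule before collecting data, because it rewards independent speeded reactions. By calculation, two people averaging 300 ms with a standard deviation of 40 ms would win about four trials in five without coordinating.

Scoring. RTs will be measured in seconds from cue onset. Each RT below 1.6 s will be converted to A = (exp(RT) − 1)/2.5, and otherwise A will equal RT. The pieces nearly meet, avoiding a noticeable cutoff. A win will require |RT1 − RT2| < (A1 + A2)/8. The gap will remain untransformed, since compressing it would cancel the penalty. At RTs of 0.3 s, the margin shrinks from 75 to 35 ms.

Procedure. Trials will have a 5 s planning period and a 6 s timeout, with penalties for premature or missing presses. Participants will hear: "Press at the same moment as your partner. Before each round, consider how quickly you will respond. The task is harder if you respond fast." Neither the formula nor the breakpoint will be disclosed.

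Pilot. The independent players described above would still win nearly half their trials. We will therefore ask some pilot pairs to race and others to coordinate. If racing succeeds as often, we will tighten the fast margins while keeping the curve nearly continuous. This check is necessary because support for the penalty is limited, results elsewhere are mixed, and it may not transfer to our setting.

Behavior. We will report wins, raw gaps and RT distributions by run, since performance may change and slow presses earn generous margins. Real partners should outscore artificial pairs who never played together.

Coherence. Because longer trials shift the task frequency, we will choose the band from the spectrum averaged across all conditions. We will subtract artificial pairs' coherence to reduce shared task effects. We do not assume that the penalty increases coherence.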